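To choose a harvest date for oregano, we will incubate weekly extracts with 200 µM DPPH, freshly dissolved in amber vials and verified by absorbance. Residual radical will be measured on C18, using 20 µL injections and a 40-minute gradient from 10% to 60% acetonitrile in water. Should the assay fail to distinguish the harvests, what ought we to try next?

Most people would suspect stale reagent, but your fresh, verified solution excludes that. I would look at what a sensitive molecule encounters between reaction and readout, since supposedly neutral conditions can replace it with something related. Iron added to support an oxygenase can turn its peroxide product into an isomer, probably by cleaving the oxygen–oxygen bond. Your equivalent of the iron is the separation. If it removes the remaining radical, every harvest will look equally powerful.

Water-rich gradients do reduce DPPH to DPPH-H, enough to erase a 1 mM peak, and shortening the run helps little. Before collecting samples, inject DPPH alone from 0.5 to 3 mM under this exact method. Find where the ratio of radical (517 nm) to DPPH-H (330 nm) stops rising, near 2 mM in one system. Then compare harvests above that level, trying 2.5 mM with the extracts scaled up accordingly.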